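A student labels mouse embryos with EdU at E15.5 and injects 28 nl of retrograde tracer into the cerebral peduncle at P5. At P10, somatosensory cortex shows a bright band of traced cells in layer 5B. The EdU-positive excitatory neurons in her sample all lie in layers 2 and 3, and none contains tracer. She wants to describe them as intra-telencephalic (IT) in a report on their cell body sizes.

**1. When does a lack of peduncle labeling give a false IT assignment?**

It does so among early-born, deep-layer neurons. Small injections mainly label E13.5-born cells and miss the E12.5 cohort, which also lacks callosal labeling. Calling those cells IT can reverse the apparent birth order. Such samples need positive IT identification, obtained by saturating the corpus callosum with tracer at P5, before pruning, and scoring the opposite hemisphere at P10.

**2. Could that error affect her sample?**

It could not to any meaningful degree. Her neurons were labeled at E15.5 and occupy layers 2 and 3, where excitatory neurons belong to the IT class. Both the extra-telencephalic neurons and the early cohort that escapes tracing lie deeper, outside the population she is measuring.

**3. How should she proceed?**

She should call the cells IT and measure their sizes as planned, without further surgery. Her report should cite their layer and birth date as the basis for the assignment, and note that the absence of peduncle tracer agrees with it.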